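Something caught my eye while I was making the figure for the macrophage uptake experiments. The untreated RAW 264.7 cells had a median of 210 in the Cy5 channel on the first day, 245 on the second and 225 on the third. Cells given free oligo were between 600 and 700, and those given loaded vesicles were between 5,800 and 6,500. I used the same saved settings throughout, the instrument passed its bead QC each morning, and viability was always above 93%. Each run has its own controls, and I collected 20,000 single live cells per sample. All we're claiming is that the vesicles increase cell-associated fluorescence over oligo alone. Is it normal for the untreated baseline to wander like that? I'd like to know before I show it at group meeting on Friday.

Yes, that's normal, and your data are fine to show. The untreated medians are all within about 8% of their average. That signal is mostly autofluorescence and detector background, which shift a little with cell size, density and time in culture, even when the instrument passes QC.

The drift is also tiny beside your effect. The baseline moves by 35 units, while the vesicles give over 5,000 units more than free oligo, roughly a ninefold increase. With controls in every run, that comfortably supports your claim about cell-associated fluorescence.

For Friday, I'd plot the medians for all three conditions on a log axis, with a different symbol for each day, and put one representative histogram overlay alongside. That lets everyone see that the baseline is steady and the effect repeats. There's no need to normalise, though you could quote the ratio of vesicles to free oligo, calculated within each day.

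If you want a statistical test, use a paired t-test on the log-transformed medians, with the three runs as your replicates. Should anyone ask about the baseline, just say that it ranged from 210 to 245 and that each run had its own controls.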